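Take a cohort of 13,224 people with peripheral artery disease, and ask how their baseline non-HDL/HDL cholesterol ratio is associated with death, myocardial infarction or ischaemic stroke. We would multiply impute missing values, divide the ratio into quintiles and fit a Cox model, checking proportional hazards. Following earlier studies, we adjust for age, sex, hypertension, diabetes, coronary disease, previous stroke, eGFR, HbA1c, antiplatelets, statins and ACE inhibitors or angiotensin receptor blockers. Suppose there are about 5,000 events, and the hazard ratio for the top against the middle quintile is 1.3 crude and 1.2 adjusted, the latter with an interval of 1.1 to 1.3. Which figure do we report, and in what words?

The crude figure compares the quintiles as they come, including their differences in age, diabetes, kidney function and treatment. The adjusted figure compares people who are alike on the listed characteristics, which is closer to what we want to know. We chose those covariates from earlier work, and about 5,000 events are ample to support them. The fall from 1.3 to 1.2 suggests that they account for part of the crude excess, while the interval shows that the remainder is unlikely to be chance alone.

We might hesitate over smoking, which is absent from the list, is common in peripheral artery disease, lowers HDL and raises risk. Its omission probably pushes our estimate upward. As a rough illustration, if smoking multiplied the hazard by 1.5 and its prevalence were 35% in the top quintile against 25% in the middle, it would inflate the hazard ratio by about 4%, leaving around 1.15. To explain the whole association, it would need a much stronger effect or a much larger imbalance. It would matter more if we were estimating the benefit of lowering the ratio, but our question is about association, and naming the covariates makes clear what we have accounted for.

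Provided the proportional hazards check is satisfactory, we report the adjusted estimate as the main result, pooled across imputations, and show the crude one beside it. We write: “Compared with the middle quintile, the highest quintile of baseline non-HDL/HDL cholesterol ratio was associated with an approximately 20% higher hazard of death, myocardial infarction or ischaemic stroke (adjusted hazard ratio 1.2, 95% confidence interval 1.1 to 1.3; crude hazard ratio 1.3), after adjustment for age, sex, hypertension, diabetes, coronary disease, previous stroke, eGFR, HbA1c and use of antiplatelets, statins and ACE inhibitors or angiotensin receptor blockers.”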